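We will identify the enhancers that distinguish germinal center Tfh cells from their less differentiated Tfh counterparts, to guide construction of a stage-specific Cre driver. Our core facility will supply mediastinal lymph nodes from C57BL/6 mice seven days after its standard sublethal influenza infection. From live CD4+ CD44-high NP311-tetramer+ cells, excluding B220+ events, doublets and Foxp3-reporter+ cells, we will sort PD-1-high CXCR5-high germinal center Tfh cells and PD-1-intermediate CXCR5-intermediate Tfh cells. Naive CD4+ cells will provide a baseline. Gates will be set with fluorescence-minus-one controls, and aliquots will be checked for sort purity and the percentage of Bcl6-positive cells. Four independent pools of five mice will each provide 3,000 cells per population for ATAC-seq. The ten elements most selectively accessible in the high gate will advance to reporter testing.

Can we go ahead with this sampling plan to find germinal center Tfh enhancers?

Seven days after influenza infection, germinal centers in the mediastinal node are usually only beginning to form. T cells can already express high PD-1 and CXCR5 at the follicle border or within follicles, so the high gate may consist largely of strongly stimulated precursors, although results on this differ between laboratories. The proposed checks would not reveal this. Fluorescence-minus-one controls define background, purity confirms that the gate was followed, and both Tfh populations can be Bcl6-positive. Four pools could thus agree closely on elements that switch on before germinal center entry. That is especially costly for a Cre driver, since even brief early expression marks a cell permanently.

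The tetramer could push the ranking in the same direction. It crosslinks the T cell receptor, and class II staining commonly involves about an hour at room temperature or warmer, long enough for NFAT and AP-1 sites to begin opening. Both Tfh populations receive it, but they need not respond equally, and the naive baseline will not bind it. Some apparently selective elements could therefore arise in the tube. I regard this as a plausible secondary risk, and am more confident about the timing problem.

The other features raise little concern. Antibodies to PD-1 and CXCR5 are unlikely to remodel chromatin during cold staining. The B220 and doublet exclusions may lose some T cells attached to B cells, but they protect against B cell chromatin, while the Foxp3 reporter removes follicular regulatory cells. Three thousand cells is workable for low-input ATAC-seq, and the pools provide true replication.

I would not proceed with day seven as the source. The authors should request nodes at about day fourteen, when germinal centers should be established, and sort both populations from those same pools. Before committing the twenty mice, they should section nodes from a few animals at that time to confirm that GL7-positive germinal centers contain PD-1-bright T cells. They should also include dasatinib before and during tetramer staining of all samples to block receptor signaling. With those changes, I expect the comparison to yield credible candidates for reporter testing.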